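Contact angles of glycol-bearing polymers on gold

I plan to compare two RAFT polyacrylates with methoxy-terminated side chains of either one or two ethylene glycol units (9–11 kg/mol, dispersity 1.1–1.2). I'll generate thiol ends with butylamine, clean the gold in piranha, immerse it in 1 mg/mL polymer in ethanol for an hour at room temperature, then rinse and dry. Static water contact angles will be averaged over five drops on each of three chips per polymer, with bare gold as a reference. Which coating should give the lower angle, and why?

Both polymers have the same backbone and methoxy tip, so I'm mainly comparing one ether oxygen per side chain with two. The extra unit adds a hydrogen-bond acceptor and more flexibility, helping to screen the backbone from water. That fits their bulk behaviour: poly(2-methoxyethyl acrylate) takes up water but doesn't dissolve, whereas the diethylene glycol version is water-soluble at room temperature.

Could unequal grafting density override that difference? Chains attaching from solution crowd out later arrivals, so coverage needn't be identical. To reverse the order, though, one film would probably have to leave substantially more gold exposed. With similar molar masses, the same thiol anchor and identical deposition conditions, I expect comparable coverage, and the chains will collapse and spread over small gaps on drying. I see coverage shifting the size of the difference more readily than its direction.

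I also wonder about the reference. Freshly cleaned gold is very hydrophilic, but airborne organics can raise its angle by tens of degrees within minutes to hours. That could change whether the coatings appear more wettable than gold, so I'd give the reference the same ethanol soak and delay before measurement. It wouldn't affect the ranking of the polymers.

I expect the polymer with two ethylene glycol units to give the lower water contact angle, because its longer, more ether-rich side chains hydrate more readily. The difference should be modest, roughly several degrees to ten, since both surfaces present methoxy ends.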